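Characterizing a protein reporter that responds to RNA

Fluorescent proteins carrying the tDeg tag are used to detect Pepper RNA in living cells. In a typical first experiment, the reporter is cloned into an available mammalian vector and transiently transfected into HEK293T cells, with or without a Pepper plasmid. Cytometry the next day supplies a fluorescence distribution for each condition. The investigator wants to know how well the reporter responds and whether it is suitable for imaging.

A ratio taken from a single vector can make a good reporter look poor. The reporter is dark only while cells destroy unbound protein about as fast as they make it. Excess synthesis brightens the control, whereas too little limits the signal. Even EFS, usually considered moderate, can overshoot. Expect only about twofold activation from it, against roughly tenfold from UbC and somewhat less from the weaker miniCMV. Expression must therefore be settled first.

1. Build UbC and miniCMV versions, with UbC as the starting choice. If EFS is unavoidable, expect two green populations. Reducing the reporter DNA dose may help, but must be tested.

2. Transfect each version with and without Pepper, keeping aptamer expression comparable, and measure at the time intended for the real experiment.

3. Calculate activation as mean fluorescence with Pepper divided by mean fluorescence without it. State whether autofluorescence was subtracted, since this raises the ratio. Select the highest ratio that comes with a nearly dark control and a usable signal.

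4. Verify degradation against an untagged reporter under the same promoter. A working tag removes around nine tenths of the fluorescence, and the proteasome inhibitor MG132 should restore some. If a correctly built reporter glows alone, compare transcript levels by qRT-PCR and move to a weaker promoter.

5. Obtain extra signal by making each molecule brighter. Under miniCMV, a twelve-unit split-GFP design can give around three times the contrast of four tandem fluorescent proteins.

6. For nuclear targets, add an N-terminal nuclear localization signal, which preserves switching and can reveal more foci.

The promoter ranking rests on limited evidence for a four-copy mNeonGreen reporter at 24 hours, and overloaded degradation is an inferred explanation. Repeat the comparison for single fluorescent proteins, later readouts, other cells or stable integration. The ranking does not apply to reporters that stay dark by other means.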